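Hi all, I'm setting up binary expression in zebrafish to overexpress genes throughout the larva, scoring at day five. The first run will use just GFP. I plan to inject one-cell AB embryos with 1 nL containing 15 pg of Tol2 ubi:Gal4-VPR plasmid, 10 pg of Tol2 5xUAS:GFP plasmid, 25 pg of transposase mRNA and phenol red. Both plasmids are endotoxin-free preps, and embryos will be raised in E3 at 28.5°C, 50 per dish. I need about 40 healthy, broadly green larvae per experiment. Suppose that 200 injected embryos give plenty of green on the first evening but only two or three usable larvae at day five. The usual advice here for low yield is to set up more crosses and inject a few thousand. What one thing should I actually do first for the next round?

At two or three usable larvae per 200, you would need roughly 2,700 to 4,000 injections per experiment, so it is worth asking where they go. Plenty of green on the first evening means delivery works and both plasmids function. Endotoxin is unlikely with your preps, and 50 per dish at 28.5°C is ordinary husbandry. Your 25 pg of total DNA and 25 pg of transposase mRNA are also typical.

Mosaicism is harder to dismiss. Early GFP can come from unintegrated plasmid, while lasting expression needs both constructs retained in the same cells. That would leave you with healthy but patchy larvae, and you haven't said whether yours fade, deform or die.

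Then there is the driver. Scaling up assumes it is harmless, yet VPR is a very strong activator, and you are expressing it everywhere throughout development. Such activators can be toxic by tying up transcriptional machinery, even at an ordinary DNA dose. If that is happening, the broadest expressers are the ones you lose, or their green cells die off. Thousands of injections might then deliver your 40 larvae, but selected for weak or unusual driver activity, which could undermine every later overexpression result.

Varying only the driver separates these explanations. Toxicity predicts better health, and perhaps more lasting GFP, as the dose falls. Simple plasmid loss predicts similar health and poorer coverage. I think toxicity is the leading risk, though it is unproven, and I am confident this comparison is a better use of a morning than more crosses.

So titrate the Gal4-VPR plasmid first. Split one pool of embryos among, say, 15, 5, 1.5, 0.5 and 0 pg, about 50 each, keeping reporter and transposase fixed and making up total DNA with an inert plasmid. Count dead, deformed and healthy broadly green larvae daily through day five, and choose the dose on that final yield.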